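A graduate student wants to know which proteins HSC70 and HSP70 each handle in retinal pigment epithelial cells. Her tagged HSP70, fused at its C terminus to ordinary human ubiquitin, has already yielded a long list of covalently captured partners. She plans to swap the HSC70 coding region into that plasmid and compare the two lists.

**What should she change before cloning?** She should put K48R ubiquitin in both baits and their controls, then collect both lists afresh.

**Why is her HSP70 result insufficient reassurance?** HSP70 can tolerate wild-type ubiquitin while HSC70 loses virtually every hit, which would falsely suggest that the partners prefer HSP70.

**What probably causes the loss?** Chains built on the fused ubiquitin's lysine 48 send HSC70 and its captives for destruction. This is inferred from a single cell line, so she should verify that her rebuilt bait recovers HOP, HIP and HSP90.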